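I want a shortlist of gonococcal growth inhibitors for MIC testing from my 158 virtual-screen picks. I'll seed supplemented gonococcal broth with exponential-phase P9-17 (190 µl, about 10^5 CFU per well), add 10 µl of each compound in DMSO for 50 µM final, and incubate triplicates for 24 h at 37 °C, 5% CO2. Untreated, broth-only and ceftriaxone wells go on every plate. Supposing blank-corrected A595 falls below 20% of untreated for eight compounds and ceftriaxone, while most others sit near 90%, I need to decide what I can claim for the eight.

The first number I notice is 10 µl in 200 µl, which makes 5% DMSO, or roughly 0.7 M against 50 µM compound. Gonococci are fragile enough that this could slow them, and untreated wells won't reveal it. But to create these hits, the solvent would have to remove over 80% of the signal. Most compounds come with the same DMSO and leave about 90%, so they effectively serve as vehicle controls. The solvent costs perhaps ten percentage points, far too little to explain the eight. It could still make the cells somewhat more susceptible, which would affect the apparent potency of a real inhibitor.

Next I compare growth with the time allowed. I start at about 5 × 10^5 CFU/ml, and a dense culture is roughly ten doublings away. At around 60 to 90 minutes per doubling, the controls should plateau in 10 to 15 hours plus any lag. That leaves time for mildly slowed cultures to catch up, so I am more likely to miss weak inhibitors than to promote them. Could autolysis after the plateau mimic inhibition? It would have to clear most of the turbidity reproducibly in just those eight sets of wells, while untreated wells of the same age stay turbid. That seems unlikely.

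So I can call the eight primary-screen growth inhibitors of P9-17, reducing 24 h turbidity by more than 80% at 50 µM in broth containing 5% DMSO, and they are a sound shortlist. For a molecular weight of roughly 400, that concentration is about 20 µg/ml. I can't yet claim an MIC, killing, selectivity or action on the docked target. I'll take all eight into twofold dilution series spanning 50 µM, with DMSO held at 1% or less and a matched vehicle control.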